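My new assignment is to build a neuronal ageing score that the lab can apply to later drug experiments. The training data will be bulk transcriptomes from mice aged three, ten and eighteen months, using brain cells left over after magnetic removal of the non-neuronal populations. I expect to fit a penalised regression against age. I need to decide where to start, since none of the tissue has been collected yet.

Pilot the isolation on an old brain before collecting training data. My regression would happily learn changing cell mixtures as ageing, and this separation varies between labs, from 90% neurons to substantial endothelial or oligodendrocyte carryover.

I'll check by RT-qPCR that vascular and glial markers plunge against Map2 after sorting. If so, the cocktail is enough. Surviving oligodendrocytes call for anti-O4 beads first, while for surviving endothelium I'll test CD31 beads, a less certain fix. I'll also record cell and RNA yields. Should old brains give less than about 100 ng, I'll order identical low-input libraries for all three ages.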